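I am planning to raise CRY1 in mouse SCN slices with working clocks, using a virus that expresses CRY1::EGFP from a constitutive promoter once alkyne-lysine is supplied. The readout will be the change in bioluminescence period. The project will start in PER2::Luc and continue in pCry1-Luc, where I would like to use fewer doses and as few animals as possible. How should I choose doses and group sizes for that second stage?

Keep the low dose even if it does nothing in PER2::Luc, and pilot both lines together before fixing group sizes. At 1 mM alkyne-lysine, PER2::Luc resembles vehicle while pCry1-Luc slows by about an hour per cycle, so trimming on the first stage would discard a working dose.

Use one virus batch with vehicle, 1 mM and 10 mM. Record each slice's period change and its EGFP signal at a fixed time after induction, to see whether unequal expression accounts for any gap. Power the 1 mM pCry1-Luc group for somewhat under an hour.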